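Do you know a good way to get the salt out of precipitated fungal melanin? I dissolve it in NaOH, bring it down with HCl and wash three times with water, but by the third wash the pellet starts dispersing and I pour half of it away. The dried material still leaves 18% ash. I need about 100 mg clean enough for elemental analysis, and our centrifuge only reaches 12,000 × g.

I'd wash with 10 mM HCl instead of water, then dialyse. Your pellet disperses because the pH rises and the salt falls with each wash, leaving the melanin charged. Kept near pH 2, it should pellet well at 12,000 × g for 20 minutes.

Start with 200 to 300 mg of crude material. Redissolve it in 0.1 M NaOH in plastic and spin out any grit and wall debris. Acidify to pH 2, leave overnight in the cold, then wash four times with 30 to 40 mL of the dilute acid. Pipette off the supernatants, and acidify any brown ones to recover more pigment.

Dialyse the slurry in 3.5 kDa tubing against 2 L of pure water for two or three days, changing it twice daily until conductivity stays near that of fresh water. Freeze-dry the entire contents. Without tubing, dry the acid-washed pellet under vacuum over NaOH pellets, accepting some residual chloride.

If ash stays high, bound metals are likely, especially if it's rust coloured. Soak overnight in 1 M HCl and wash again. Refluxing in 6 M HCl also removes protein and polysaccharide, but alters the pigment.

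Check ash by TGA on 5 to 10 mg to save material, and report results on a dry, ash-free basis. CHN itself usually needs only 2 to 3 mg per replicate.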